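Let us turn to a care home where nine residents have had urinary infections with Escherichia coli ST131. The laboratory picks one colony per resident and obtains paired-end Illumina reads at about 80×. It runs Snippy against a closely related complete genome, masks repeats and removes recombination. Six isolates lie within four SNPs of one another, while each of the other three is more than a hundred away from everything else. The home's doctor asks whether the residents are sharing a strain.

These numbers come from lining up short, accurate reads against a reference, after which Snippy uses FreeBayes to find the differences. We then count them across positions adequately covered in all the isolates.

When might such a count be misleadingly small? One case is nanopore data called with Clair3's `--haploid_precise` option. Real SNPs can be labelled heterozygous and discarded, sometimes from every isolate carrying them. There you would gather candidates from a second caller and recount the bases.

But look at what this laboratory used. These are Illumina reads processed with Snippy, so that Clair3 step never touched them, and there is no reason to add a rescue procedure for it. Masking repeats is sensible here too, because short reads often cannot be assigned to the right copy.

So make your routine coverage and contamination checks, and read the distances as they stand. Six residents very probably share a strain, and the other three fall outside that cluster. Tell the doctor to examine rooms, dates and shared care, because the distances alone cannot show who infected whom.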